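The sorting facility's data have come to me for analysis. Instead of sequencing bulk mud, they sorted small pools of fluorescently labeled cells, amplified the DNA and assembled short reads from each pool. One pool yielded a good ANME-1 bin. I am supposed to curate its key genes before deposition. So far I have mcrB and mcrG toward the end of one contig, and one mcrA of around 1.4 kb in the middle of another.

I could blame patchy amplification, but that would not readily explain a short gene with intact flanks. Sorting also does nothing to remove repeats within a genome. If these cells carry both a 1.7 kb operon mcrA and a similar truncated one, short-read assembly could break inside the former and leave only the latter annotated.

So I will cut out the unannotated tail beyond mcrG and compare all six translations with complete ANME-1 McrA, using nucleotide alignment for a tiny remnant. I will also look for XerC/XerD-type integrases bracketing the short gene. If I find both, and the two sequences cover the same part of a reference, my submission will describe a probable mcrBGA broken by assembly and a separate truncated mcrA. An unsearchable tail leaves the number open.

Amplification distorts coverage and can create chimeras, so I want junction reads, the assembly graph and ideally PCR on unamplified DNA. That matters all the more because the precedent rests on a few metagenomic assemblies. I will assign the short copy no function.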